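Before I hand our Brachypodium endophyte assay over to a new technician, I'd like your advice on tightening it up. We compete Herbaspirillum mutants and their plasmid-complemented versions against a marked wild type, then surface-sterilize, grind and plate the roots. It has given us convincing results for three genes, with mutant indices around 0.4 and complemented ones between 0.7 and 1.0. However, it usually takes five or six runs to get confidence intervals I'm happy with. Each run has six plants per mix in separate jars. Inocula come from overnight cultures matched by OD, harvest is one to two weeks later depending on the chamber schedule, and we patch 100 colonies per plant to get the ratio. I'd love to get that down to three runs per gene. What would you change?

I'd fix the harvest day first. Competitive indices change with time, so a window of one to two weeks probably accounts for much of your variation between runs. Plot your old log indices against harvest day, with mutants and complemented strains separate. Plasmid rescue can appear well after the defect in leaves, and the plot will help you see whether that holds in your roots. Pick a day when the defect is clear and rescue has levelled off, and book the chamber around it. If a new gene rescues poorly, try a later harvest, with the mutant alongside, before rebuilding the construct.

Then I'd write these into the protocol:

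- Start from fresh streaks, subculture to a set growth phase and wash before mixing. Plate every inoculum and normalize to that ratio, since OD doesn't measure live cells.
- Replace patching with parallel selective and nonselective plating, counting a few hundred colonies on each, after checking once that the methods agree. This works best when each strain has its own marker. Otherwise, replica plate 200 to 300 colonies to avoid noisy subtraction.
- Run mutant with empty vector, complement and a wild-type control together, and compare log indices within runs.
- Standardize seedling age and sterilization times, and check plasmid retention at harvest, since loss could explain the indices near 0.7.

Your existing data can show whether three runs is realistic. If variation is mostly between plants, go to ten per mix. If it's mostly between runs, extra plants won't help much. You'll need to roughly halve the standard deviation between runs to keep today's intervals, so have the technician try a known mutant first.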